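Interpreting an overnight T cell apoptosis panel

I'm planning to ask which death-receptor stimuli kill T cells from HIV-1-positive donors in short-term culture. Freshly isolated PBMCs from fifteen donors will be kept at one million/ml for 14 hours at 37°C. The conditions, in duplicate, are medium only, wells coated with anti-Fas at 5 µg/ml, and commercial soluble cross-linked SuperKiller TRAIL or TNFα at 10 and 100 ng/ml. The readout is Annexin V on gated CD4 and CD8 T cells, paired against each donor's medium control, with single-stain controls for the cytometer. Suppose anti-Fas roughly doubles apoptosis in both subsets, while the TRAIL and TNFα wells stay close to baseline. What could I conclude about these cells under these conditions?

I'll trace the signal from the ligand to the Annexin-positive count. The first place it could vanish is the reagent itself, since inactive ligand would look like resistant cells. Plain soluble TRAIL can be a poor agonist, particularly at DR5, but this preparation is cross-linked to overcome that, and soluble TNFα activates TNFR1 well. The top dose of 100 ng/ml is ample for responsive cells. Adsorption, consumption or soluble receptors would have to remove nearly all of it, which is unlikely at this cell density. Two separate commercial proteins both being dead is also unlikely if they were stored properly. Testing TRAIL on Jurkat cells and TNFα in an NF-κB assay would document activity, but I wouldn't presume failure.

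Next, the signal must get from receptor to caspases. The anti-Fas response shows that these cells can carry out death-receptor apoptosis within 14 hours and that the stain detects it. TNFα commonly drives survival signalling, and fresh T cells often resist TRAIL, so the negative results are biologically reasonable.

Finally, could dead cells go missing before I count them? Monocytes can engulf them, and shrunken cells with dimmer CD4 or CD8 can fall outside the gates. To hide substantial killing, though, those losses would have to remove almost all the TRAIL or TNFα victims while leaving the Fas victims visible. I see little reason for that, and a scatter gate that includes shrunken lymphocytes limits the loss.

I would conclude that both CD4 and CD8 T cells from these donors include cells susceptible to Fas-triggered apoptosis, while TRAIL and TNFα add little or no death at these doses over 14 hours in PBMC culture. That leaves open their effects after activation, over longer periods or as membrane-bound ligands. Attributing the Fas sensitivity to HIV infection would require uninfected donors for comparison.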